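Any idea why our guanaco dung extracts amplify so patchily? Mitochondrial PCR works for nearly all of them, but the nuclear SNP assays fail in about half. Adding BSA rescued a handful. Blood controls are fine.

Most likely there's too little guanaco nuclear DNA, with inhibition on top in some extracts. Cells carry hundreds to thousands of mitochondrial copies but only two of each nuclear locus, so mitochondrial PCR survives in poor samples. The BSA rescues point to inhibitors, though probably in a minority.

To separate the two, run a dozen failures and a few successes in a short nuclear qPCR, neat, diluted 1:5 and spiked with a little blood DNA. Compare with the spike in water. A delayed spike, or improvement on dilution, means inhibition, so dilute or use an inhibitor removal column. Keep BSA at about 0.4 µg/µL throughout.

A normal spike with late or absent sample signal means low template. Re-extract from a surface swab or wash of two or three pellets, elute in about 50 µL, and preamplify the SNP targets in multiplex for around 14 cycles. If your longest assays fail most, degradation is contributing, so shorten them to under 100 bp.

Genotype weak extracts in triplicate, because apparent successes can hide allele dropout, and drop those that remain negative by qPCR. If you need to recollect, take glossy pellets from a single fresh deposit early in the morning. Guanacos share latrines, so old pellets and mixed individuals are both easy to pick up. For pellets under about two hours old, shake one intact in your kit's lysis buffer to wash off the surface host cells, remove it and promptly freeze the liquid for extraction. This may not carry over to guanaco, so compare call rates with pellets put straight into 95% ethanol (spin down the ethanol and extract the sediment), which is also your fallback without a freezer.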